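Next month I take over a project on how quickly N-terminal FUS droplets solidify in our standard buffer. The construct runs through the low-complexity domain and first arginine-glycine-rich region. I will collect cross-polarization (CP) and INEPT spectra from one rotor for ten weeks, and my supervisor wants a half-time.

I cannot assume that one half-time describes both signals. With this construct, solid is visible within hours of packing and spinning, whereas INEPT sharpens and builds for weeks, even once CP has flattened. Mirrored curves would misstate the pace.

Since labs get differing outcomes, I will check our fresh, two-day and five-week integrals against a reference. If INEPT climbs, the rotor contents go on a peptide-resolving gel afterward to test for breakdown.

I will fit INEPT by itself and quote the half-time of the CP signal, leaving its starting value free.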